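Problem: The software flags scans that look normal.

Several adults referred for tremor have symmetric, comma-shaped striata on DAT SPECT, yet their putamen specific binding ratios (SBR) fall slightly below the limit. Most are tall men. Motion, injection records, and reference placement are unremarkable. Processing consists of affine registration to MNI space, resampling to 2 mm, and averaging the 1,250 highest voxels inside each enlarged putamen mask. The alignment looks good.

**Likely cause:** Large heads have proportionally small striata, since striatal volume rises approximately as intracranial volume^0.4. After registration, a constant count reaches into their dim surrounding tissue. Small heads have the opposite error, which can hide true loss.

**Test:** Take DET, the absolute determinant of each native-to-template affine, with voxel scaling removed. Large heads should lie below the typical 1.4. Among visually normal scans, SBR rising with DET supports this explanation. Partial-volume loss would slope the other way.

**Remedy:** Change the count for every scan to **round(1250 × DET^0.6)**. A DET of 1.1 calls for 1,324 voxels, while 1.7 calls for 1,719. Keep masks well above the largest count. Recompute SBR as the selected mean over reference uptake, minus one, and rebuild the lower-side normal limit. That last step is essential, because these men benefit through the normal range falling further than their own values.

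**Limits:** Expect some residual slope, and confirm the improvement on your camera. This remedy does not transfer directly to nonlinear warps, native-space measurements, or tight masks.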